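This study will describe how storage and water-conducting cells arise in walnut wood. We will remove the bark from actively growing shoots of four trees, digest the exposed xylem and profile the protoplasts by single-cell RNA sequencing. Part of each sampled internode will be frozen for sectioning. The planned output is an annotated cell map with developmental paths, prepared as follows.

Endpoints will be annotated before any root is chosen. Cambial markers alone are inadequate because bark removal takes most initials, potentially leaving ray parenchyma with the highest WOX4, PXY and PIN1. Storage cells would then be mistaken for their own precursors. Since rays traverse the youngest xylem, in situ hybridization could appear to agree.

We will prepare three laser-microdissected reference transcriptomes per cell type, taking fibers from transverse sections, pitted vessels from tangential sections and rays from the centers of tangential sections. A cluster will be named when correlation across all genes and overlap of upregulated genes favor the same reference. Upregulation will mean twofold or greater enrichment at adjusted P below 0.05.

Next, we will follow endpoint genes back to candidate ray and fusiform origins, expecting meristem programs to peak there. Paths will be presented as hypotheses, and uncertain ones will carry no arrows.

Support comes from poplar and is inconsistent across laboratories. The analyst should therefore test walnut's marker-rich cluster for a ray match and photosynthesis gene expression, and report either outcome.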